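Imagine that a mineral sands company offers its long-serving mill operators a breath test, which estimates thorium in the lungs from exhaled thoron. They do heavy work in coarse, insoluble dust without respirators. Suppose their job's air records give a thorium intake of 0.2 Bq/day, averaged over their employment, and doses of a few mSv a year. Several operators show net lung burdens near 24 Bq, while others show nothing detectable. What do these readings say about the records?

Convert each lung burden to an intake, and set it beside the air estimate. You divide the burden by the ICRP prediction for 1 Bq/day over that person's exposure period, starting with Type S, 10 µm, nose breathing and 1.7 m³/h. If that prediction were 40 Bq, you would get 0.6 Bq/day, three times the record.

Gaps of that size occur among heavily exposed mineral sands workers with detectable results. The samplers may miss coarse dust, or the model may send too little to the deep lung. We don't know which intake is right.

Now try 5 and 15 µm, and mouth breathing. Finer dust or mouth breathing shrinks the gap, but each becquerel then delivers more dose, so the bioassay dose stays above the recorded one.

Don't be reassured by the undetectable results, because this test can miss burdens below about 10 Bq. Nor should you triple everybody's dose. Conclude that the records may be low, use arithmetic group means, and sample these operators repeatedly. If the excess is consistent, tighten dust controls and investigate samplers and particle size.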